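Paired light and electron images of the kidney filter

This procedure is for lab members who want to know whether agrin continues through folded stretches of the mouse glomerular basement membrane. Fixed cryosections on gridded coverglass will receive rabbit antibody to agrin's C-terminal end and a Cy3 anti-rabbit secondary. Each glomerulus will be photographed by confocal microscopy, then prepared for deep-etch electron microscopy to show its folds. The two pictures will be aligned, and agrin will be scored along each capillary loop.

An antibody image shows a protein only where the detection reagent succeeds in marking it. In mouse kidney cryosections, this primary followed by 12 nm anti-rabbit gold leaves the glomerular basement membrane almost bare. Gold work therefore needs a goat anti-rabbit bridge and anti-goat gold. Here, however, all the agrin signal comes from Cy3, and the electron microscope supplies only structure. Ordinary two-antibody staining is correct.

1. Block in 2% bovine serum albumin in phosphate-buffered saline overnight at 4°C to limit nonspecific binding.
2. Incubate with primary in blocking buffer overnight at 4°C, giving it time to bind.
3. Wash three times for 20 minutes each to remove free antibody.
4. Apply the Cy3 secondary at its usual dilution and wash. Add no bridge, because fluorescent secondaries readily reveal agrin in this matrix.
5. Record confocal images and grid positions now, because replica preparation destroys the tissue.
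6. Prepare and image the replicas, align the pictures, and score agrin's continuity directly from the fluorescence.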